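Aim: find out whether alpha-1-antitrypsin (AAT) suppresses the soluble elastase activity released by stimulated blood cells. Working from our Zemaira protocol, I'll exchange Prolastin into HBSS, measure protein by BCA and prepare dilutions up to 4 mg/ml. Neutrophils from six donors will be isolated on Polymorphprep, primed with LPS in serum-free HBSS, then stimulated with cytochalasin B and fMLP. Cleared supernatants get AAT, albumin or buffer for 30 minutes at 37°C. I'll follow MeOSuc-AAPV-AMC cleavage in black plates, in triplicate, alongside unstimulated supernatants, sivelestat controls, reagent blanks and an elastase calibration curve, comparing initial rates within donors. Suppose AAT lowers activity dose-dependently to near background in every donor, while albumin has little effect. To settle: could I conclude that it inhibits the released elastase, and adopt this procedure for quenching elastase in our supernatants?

Elastase leaves the granules, enters the medium and is finally seen as cleaved peptide, so I am looking for anything besides inhibition that could lower that signal. Some enzyme will stay bound to cells and be discarded with the pellet, but your question concerns soluble activity. Serum-free medium avoids adding plasma inhibitors, and because AAT is added after clearing, it cannot be changing degranulation.

During the 30-minute incubation, elastase could stick to plastic or degrade. The buffer arm shares those losses, and added protein would usually reduce them. Abundant protein might compete as a substrate or interfere with fluorescence, but albumin having little effect argues against both as general explanations. Proteinase 3 can also cleave this peptide, although much less efficiently, and suppression to near background would require the elastase contribution to disappear regardless. Sivelestat provides further support.

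The switch from Zemaira to Prolastin deserves a look, because the products differ in formulation and purity. Buffer exchange removes small additives, while BCA counts accompanying proteins and inactive AAT along with the active inhibitor. That could shift the apparent potency, but you are finding the effective dose directly with the product you will use. At 4 mg/ml, AAT is roughly 75 micromolar, against my rough expectation of a micromolar or less of released elastase. Any trace alpha-2-macroglobulin would trap elastase while leaving it able to cleave small peptides, so it could not explain the loss of signal.

Last, I ask whether the enzyme could come back. AAT captures elastase in a covalent complex that is effectively irreversible over ordinary handling times. Neutrophil oxidants and proteases can inactivate AAT, but the cells have been removed, the inhibitor is in large excess, and substantial inactivation would show up as residual activity.

I would go ahead as planned. Given that result, I am confident you could conclude that AAT inhibits the released soluble elastase, and I see little risk in using a fully suppressing dose to quench these supernatants.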